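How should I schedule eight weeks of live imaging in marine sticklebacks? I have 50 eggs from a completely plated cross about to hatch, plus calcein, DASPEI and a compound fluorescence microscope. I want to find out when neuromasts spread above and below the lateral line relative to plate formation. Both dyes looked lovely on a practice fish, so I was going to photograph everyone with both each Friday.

Divide the clutch so that no fish in your main dataset meets DASPEI twice. Calcein can be repeated weekly for about two months, but repeated DASPEI is said to label neuromasts unreliably. Your later counts could drop, making new neuromasts look delayed. Each plate's original neuromast also normally vanishes from view, so failed staining could look like development. Your practice fish only shows that a first exposure works.

1. Assign ten fish to plate histories and forty to neuromast sampling, at five new fish a week.
2. House the ten individually from a week after hatching. Every week, give them 0.2% calcein for 10 minutes, wash twice and image under light anaesthesia. Keep them out of DASPEI.
3. Give each sampled fish calcein, followed one or two days later by 0.025% DASPEI for 15 minutes. Rinse it, image it and remove it from the study. FITC and Texas Red filters can serve for this pair, but test your optics.
4. Cover everything from 6–7 mm hatchlings to fully plated fish, adjusting dates as the ten develop. Note length, but sort by plate count, since plates start at varying body sizes.
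5. Score every segment for a plate, including any calcified sliver, and for neuromasts that are absent, confined to the midline or off it. Take the midline from the plate ridge or neighbouring neuromasts, because it lies above the horizontal myoseptum near the pectoral fin.
6. Cross-tabulate the scores. Expect off-midline neuromasts on most plated posterior segments and hardly any unplated ones.

Your neuromast sequence will be inferred across animals and won't prove that plates cause the spread.

The DASPEI warning has no numbers behind it, and experience elsewhere is mixed. Check it before attempting individual neuromast histories: restain extra fish for all eight weeks, comparing them each time with previously unstained siblings at the same stage.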